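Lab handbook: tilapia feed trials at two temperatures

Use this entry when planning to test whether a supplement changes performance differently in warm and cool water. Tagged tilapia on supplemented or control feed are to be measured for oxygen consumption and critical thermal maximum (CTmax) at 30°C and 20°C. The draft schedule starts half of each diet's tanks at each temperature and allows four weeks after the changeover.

1. Pilot the schedule. Warm-first killifish show higher CTmax and lower metabolism after a cold month, perhaps through slow reacclimation. Warm values show no detectable shift, so balancing orders cannot cancel it.
2. For each diet, keep 15 tilapia cool while 15 matched fish undergo warm acclimation, CTmax testing and four cool weeks, since tilapia could respond differently.
3. Measure all in cool water together, so that dates cannot explain a gap.
4. Keep the schedule if the gaps' confidence intervals exclude anything rivalling a worthwhile supplement effect. Otherwise, try six to eight cool weeks and recheck before starting.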